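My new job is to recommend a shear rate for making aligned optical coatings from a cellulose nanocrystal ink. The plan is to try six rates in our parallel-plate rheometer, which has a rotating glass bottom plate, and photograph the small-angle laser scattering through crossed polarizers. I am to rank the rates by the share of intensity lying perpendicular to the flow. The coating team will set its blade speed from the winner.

The camera collects light from everything in the beam, including the glass. Domains stretched along the flow give streaks near 90° and 270°, but an empty cell can give them too, even through crossed polarizers. Those streaks can appear and vanish as the bottom plate turns. A rate could therefore win just because of where the plate was when I took the picture, and one background image might never warn me.

So my first task, and the one that matters most, is to record the empty cell through a whole revolution. I'll use the same beam position, polarizers, exposure and gain as for the ink, and log the plate angle for each frame. I'll turn the upper plate too if I can.

If I see streaks, I'll save one ink run for comparison and then clean the optics. Dust is only a hunch, since scratched or stressed glass could be to blame, but cleaning is a cheap first try. I could also look for a clear plate position at which to take my pictures. Then I'll repeat the revolution and rerun the ink to see whether its pattern changes.

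If streaks remain, I can mask them. I'd take the sector widths from the blanks, drop those pixels, and calculate intensity against azimuth with one mask and one band of scattering vectors for all six rates. My report would give the excluded angles. The catch is that the mask also removes real signal from the very direction I'm meant to score. I could still report lobes elsewhere if every peak is reproducibly identifiable, but they wouldn't supply the requested ranking.

I'll recommend a rate from these streaks only if the blanks are all clean and the streaks survive cleaning and reloading and track shear reproducibly. Otherwise, I'll ask for an independent measure of alignment before the team sets its blade speed.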